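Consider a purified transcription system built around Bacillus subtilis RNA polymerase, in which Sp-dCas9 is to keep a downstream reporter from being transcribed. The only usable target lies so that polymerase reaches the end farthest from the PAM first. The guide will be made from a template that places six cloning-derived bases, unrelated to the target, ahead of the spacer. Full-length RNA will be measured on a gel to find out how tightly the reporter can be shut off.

The spacer alone does not determine how well a guide blocks. An unpaired six-nucleotide 5′ tail lets more polymerase through dCas9 from the PAM-distal side, while leaving the PAM-proximal block intact. This is established for one tail at one Sp-dCas9 target, using purified E. coli polymerase without the restart factor GreB. With the Bacillus enzyme, design against the effect and then measure the outcome.

1. Remove the six cloning bases from the guide template. A target met from the PAM-proximal side would be the first choice, but none is available here.
2. Make a second guide for a stronger block. Take the first six or seven bases of the unmodified guide, write their reverse complement, and add it to the 5′ end. In the E. coli system, this inverted repeat lowers read-through from roughly 40% to 10% without GreB. It probably pairs with the displaced DNA strand and bridges the open bubble.
3. If there is a reason to retain the cloning bases, prepare that guide too.
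4. Run replicate, single-round reactions, matching dCas9 occupancy, transcription time and any restart factor. Include reactions without dCas9 and a control template with the target reversed.
5. Divide each full-length yield by the corresponding no-dCas9 yield to obtain the read-through fraction.

Examine the reversed control first. If it fails to block, check dCas9 binding before interpreting anything else. If the tail raises yield only in the PAM-distal arrangement, discard the tail. That pattern reveals the weakness without explaining it. The tail is acceptable under these conditions if tailed and unmodified guides agree within your tolerance and both fall clearly below the no-dCas9 level. Agreement between two guides that both fail to block tells you nothing.

Build the reporter with the unpadded guide, and adopt the inverted-repeat version if it gives the tighter block with your polymerase.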